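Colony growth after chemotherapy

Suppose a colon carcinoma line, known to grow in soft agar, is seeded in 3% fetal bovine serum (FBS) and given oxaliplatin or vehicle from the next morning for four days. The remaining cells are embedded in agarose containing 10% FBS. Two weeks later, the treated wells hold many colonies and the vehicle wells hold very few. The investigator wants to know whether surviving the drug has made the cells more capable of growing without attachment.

Answering this requires untreated cells precultured in full serum as well as the matched vehicle control. Five days in 3% FBS can nearly abolish colony formation in a competent line, even when the agar contains 10%. Against that baseline, a drug that merely preserves an ability appears to create it. A full-serum control alone, however, can hide the drug's effect.

Repeat the experiment with vehicle and drug in both 3% and 10% FBS, matching serum history within each pair from seeding onward. Harvest all arms into 10% FBS, plate equal viable numbers in triplicate, and score after 10 to 20 days. Divide colonies by viable cells plated, then subtract vehicle efficiency from treated efficiency at each serum level. Ratios are unstable near zero.

Read the full-serum vehicle wells first. If they grow and viable low-serum controls do not, preculture suppressed the baseline. Survivors that exceed only the low-serum control show increased growth under that condition, whereas increases at both levels support a broader gain. Evidence for this suppression is limited to one line, so pilot your own untreated cells after both precultures.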